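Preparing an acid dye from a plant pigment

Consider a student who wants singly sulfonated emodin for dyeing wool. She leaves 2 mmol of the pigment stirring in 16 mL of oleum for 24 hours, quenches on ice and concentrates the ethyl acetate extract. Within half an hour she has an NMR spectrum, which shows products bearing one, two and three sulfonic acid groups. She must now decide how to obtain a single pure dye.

Most chemists would try chromatography or a gentler reagent first. Both choices assume that the composition is final. Sulfonation is reversible, however, and once out of oleum, emodin loses its second and third sulfonic acid groups without heating. No disulfonated isomer persists, so selectivity can be gained after the reaction.

The student should stir the entire residue in acetonitrile/hexane at room temperature for about three hours. Prior neutralization or exhaustive drying could slow the conversion, which is presumably a hydrolysis.

Progress is measured at one and three hours in both layers and any solid. Each mole fraction is xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ), where I is a resolved integral and n its proton count. An internal standard verifies that product is forming, while free emodin warns of excessive loss. When only the monosulfonic acid remains, it is purified on silica with 10:1 ethyl acetate/ethanol and assigned by two-dimensional NMR.

This behavior is established only for emodin. Other hydroxyl-rich pigments require their own time course, and unactivated arenesulfonic acids generally need hot aqueous acid.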